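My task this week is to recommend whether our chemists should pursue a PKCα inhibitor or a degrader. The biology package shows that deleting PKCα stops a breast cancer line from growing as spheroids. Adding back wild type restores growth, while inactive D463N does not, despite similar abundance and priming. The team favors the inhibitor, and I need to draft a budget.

I cannot choose yet, because D463N may also have lost binding functions that an inhibitor would spare. Its ATP affinity is over 1,000-fold below normal, whereas the equally inactive D463H retains more and often mimics wild type. I will fund ATP titrations and a rescue comparing both mutants, wild type and vector at matched, endogenous levels. Growth with D463H would favor degradation, unless its gain of function bypasses a normal requirement. Failure of both, with one regulated normally, would favor inhibition. Findings vary between labs, so I must check our own line.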